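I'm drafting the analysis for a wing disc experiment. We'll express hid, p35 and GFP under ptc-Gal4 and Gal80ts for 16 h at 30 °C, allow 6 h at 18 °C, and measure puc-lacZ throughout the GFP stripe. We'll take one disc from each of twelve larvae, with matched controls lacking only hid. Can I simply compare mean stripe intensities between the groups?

Pseudoreplication is the usual objection, but one value per larva takes care of it. What made me pause was averaging a marker over cells given a lethal stimulus, since any that lose it as they deteriorate will drag the mean down. With hid alone, your schedule depletes puc-lacZ in dying cells, probably through apoptosis, so that only survivors seem responsive. Seeing both then takes a 6 h pulse and 6 h of recovery.

That loss needs cells to proceed through death, however, and your p35 blocks the effector caspases. The resulting undead cells keep expressing the reporter, and your schedule gives it time to appear. Keep the 16 h pulse, take one stripe mean per disc, and compare the groups in the ordinary way.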